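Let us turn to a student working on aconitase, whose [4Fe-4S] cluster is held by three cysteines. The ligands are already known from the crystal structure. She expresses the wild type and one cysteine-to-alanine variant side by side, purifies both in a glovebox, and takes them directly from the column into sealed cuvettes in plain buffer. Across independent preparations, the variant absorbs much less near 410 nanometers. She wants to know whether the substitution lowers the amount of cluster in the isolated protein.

You should remember when a spectrum like this can mislead you. If a protein is first incubated with excess iron and sulfide, a site missing one ligand can sometimes fill up. The variant may then look almost normal and keep much of its activity. In that situation you need spectra from both sides of the treatment, along with double and triple substitutions to test the ligands.

Now follow her samples. They went from the column into the cuvette. Nothing was added that could rebuild a cluster, so she is already looking at the state she asked about. Nor is she trying to identify ligands. She can make the ordinary comparison.

First, she subtracts the buffer spectrum and checks that both readings are within the instrument's linear range. She also looks for a raised baseline at long wavelengths, because aggregates scatter light.

Second, she divides the absorbance at 410 by the absorbance at 280 for each sample. That approximately corrects for protein concentration, provided a gel shows similar purity.

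Third, she divides the variant's ratio by the ratio for the wild type purified alongside it. This estimates relative occupancy. It does not tell her that the wild type is fully loaded.

Fourth, she repeats that calculation for each independent pair of preparations and reports the mean and spread.

Fifth, she measures iron and acid-labile sulfide per protein to support the optical result. If she wants to name the type of cluster remaining, she adds EPR, since a broad absorbance band cannot settle that.

With those routine checks satisfied, the plain reading is right. The substitution lowers the cluster content of the isolated enzyme, and she needs no further mutants to say so.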